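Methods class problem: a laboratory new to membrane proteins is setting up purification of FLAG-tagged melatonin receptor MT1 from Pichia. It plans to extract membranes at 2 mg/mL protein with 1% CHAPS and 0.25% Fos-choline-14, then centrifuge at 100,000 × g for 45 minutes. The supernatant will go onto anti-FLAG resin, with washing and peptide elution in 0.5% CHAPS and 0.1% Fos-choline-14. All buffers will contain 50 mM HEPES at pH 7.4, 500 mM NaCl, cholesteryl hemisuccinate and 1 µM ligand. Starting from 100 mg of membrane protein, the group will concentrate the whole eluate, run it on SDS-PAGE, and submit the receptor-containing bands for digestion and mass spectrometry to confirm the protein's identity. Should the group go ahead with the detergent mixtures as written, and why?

The natural worry is that Fos-choline-14 can unfold a receptor like MT1. However, we are going to denature and digest the protein anyway, so we only need it to dissolve, bind the resin and reach the gel in sufficient quantity.

Could we be short of detergent? Our 100 mg at 2 mg/mL occupies 50 mL, containing 500 mg CHAPS and 125 mg Fos-choline-14. That gives 625/100, or about 6 mg detergent per mg protein, a reasonable excess for extraction.

Could the receptor precipitate during washing? CHAPS at 0.5% is 5 g/L divided by 615 g/mol, or 8 mM, close to its critical micelle concentration. But Fos-choline-14 at 1 g/L divided by 380 g/mol is 2.6 mM, far above its threshold of roughly 0.12 mM, so we should keep mixed micelles throughout.

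Could capture fail? FLAG is a linear epitope and does not need a folded receptor. Fos-choline might weaken the antibody, but mixing it with excess CHAPS should moderate that risk, and we can afford substantial losses. If we assume a modest 1 pmol receptor per mg, a mass of 40 ng per pmol and 10% recovery, we get 100 × 1 × 40 × 0.1 = 400 ng. Mass spectrometry can identify tens of nanograms, so a severalfold shortfall would not change our decision.

Finally, both detergents interfere with mass spectrometry and may accumulate as we concentrate the eluate. They could distort the lane, but electrophoresis and routine washing of the gel pieces will remove most of them before digestion. Coverage of the transmembrane helices may be poor, but a few unique peptides from the loops and tail will suffice.

We should go ahead with the mixtures as written. Provided the receptor is expressed, we can be fairly confident of identifying MT1, although that will not show that it is functional. Our one precaution is to load the sample without boiling, which can aggregate these receptors.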